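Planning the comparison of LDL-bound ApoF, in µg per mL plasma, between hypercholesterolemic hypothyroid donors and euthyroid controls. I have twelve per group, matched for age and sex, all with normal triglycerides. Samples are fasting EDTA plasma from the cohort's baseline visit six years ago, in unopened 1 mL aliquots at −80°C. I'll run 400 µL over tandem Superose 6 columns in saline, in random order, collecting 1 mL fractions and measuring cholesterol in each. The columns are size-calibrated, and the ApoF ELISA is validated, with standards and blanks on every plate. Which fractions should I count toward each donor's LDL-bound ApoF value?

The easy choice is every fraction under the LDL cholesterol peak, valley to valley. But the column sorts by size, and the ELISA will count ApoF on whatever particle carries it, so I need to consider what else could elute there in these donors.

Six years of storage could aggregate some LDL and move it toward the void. Yet even if LDL elutes normally, will its ApoF still be with it? Cholesterol locates the particle, and cannot tell me whether a surface protein stayed attached for six years. Anything that came off would probably emerge later, so I need ApoF readings from before LDL until past albumin.

Logic stops short of saying how much moves or where it ends up, and here I depend on what has been measured in archived plasma, though the data are limited. Very little ApoF tends to remain on LDL after years at −80°C, unopened or not. It turns up in a peak of roughly 96 kDa that fresh plasma lacks, while the HDL-associated complex near 470 kDa appears unchanged. An LDL-only window could therefore hide a real difference between my groups.

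For each donor I'll count the LDL and 96 kDa peaks together, valley to valley, excluding the 470 kDa complex, and divide the summed mass by 0.4 mL. My one precaution is to check that all three peaks account for the ApoF in unfractionated plasma. Since exact recovery in individuals is unproven, I'll present the sum as an estimate of the original LDL-bound ApoF.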